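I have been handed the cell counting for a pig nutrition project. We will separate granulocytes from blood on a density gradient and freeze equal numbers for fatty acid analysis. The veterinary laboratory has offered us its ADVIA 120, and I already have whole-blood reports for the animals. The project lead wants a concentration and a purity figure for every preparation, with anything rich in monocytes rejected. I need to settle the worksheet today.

An ADVIA differential arises from staining cells for peroxidase and plotting stain intensity against size. Neutrophils stain more strongly than monocytes, and the gates depend on that gap. My cells will have been through a gradient, however, and even mild handling of that kind makes neutrophils shed myeloperoxidase. Some will read as monocytes, so I could end up rejecting perfectly good preparations.

The baso channel looks at nuclei, so I can still use its total. I will divide the cells wanted by that concentration to get each aliquot's volume. For purity, I will stain a cytospin, classify 400 cells and multiply each fraction by the cells frozen, noting the method on the worksheet. Borderline monocyte contamination will call for flow cytometry with pig lineage markers. My whole-blood reports cannot help here, because the gradient deliberately changes the mixture.

The evidence for this drift comes from a single laboratory, and I do not know its size in pigs. I will compare my first suspensions with their starting blood. A leftward neutrophil cloud in the peroxidase plot, with unmoved baso clusters, would indicate degranulation.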